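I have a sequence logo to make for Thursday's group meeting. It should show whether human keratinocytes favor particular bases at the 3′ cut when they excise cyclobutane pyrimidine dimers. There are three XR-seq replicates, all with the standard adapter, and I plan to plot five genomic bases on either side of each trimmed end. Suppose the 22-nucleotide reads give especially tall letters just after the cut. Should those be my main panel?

I should compare those letters with our adapter before admiring them. At that length, human dimer reads are followed by the adapter's first three bases roughly twenty times as often as chance predicts. The likely story is that a primer lands within the insert during PCR, after which trimming takes genuine bases for adapter. My logo could be a portrait of the library preparation.

Could I just plot longer reads? Real fragments run from about 22 to 30 nucleotides and overlap the affected ones, so no cutoff separates them cleanly. Stricter mapping won't help either, since a clipped read still matches the genome.

I'll pull the reference triplet lying immediately outside each 3′ end, taking the reverse complement of the lower-coordinate flank for minus-strand reads. Any read whose triplet is the 3′ adapter's first three bases goes, long or short. Matching background positions go too, because I'm also losing innocent matches.

Some two-base enrichment will persist, and I won't present it as enzyme specificity. Thursday's panel will use the screened replicates against the screened background.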